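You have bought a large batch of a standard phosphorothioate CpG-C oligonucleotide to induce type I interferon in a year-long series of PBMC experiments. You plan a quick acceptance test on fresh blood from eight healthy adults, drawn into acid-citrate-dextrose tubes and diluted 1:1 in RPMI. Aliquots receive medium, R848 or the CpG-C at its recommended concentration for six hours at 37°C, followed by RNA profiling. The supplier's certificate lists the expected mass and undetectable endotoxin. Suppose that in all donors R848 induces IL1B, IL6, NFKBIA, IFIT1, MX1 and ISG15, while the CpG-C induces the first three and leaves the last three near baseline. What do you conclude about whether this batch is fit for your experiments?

R848 induced both inflammatory and interferon-stimulated genes in all eight donors, so the blood was responsive and the profiling could detect the response I care about. The CpG-C induced only the inflammatory genes. On its face, that looks like a batch that cannot induce interferon and should go back.

Donor variation is a poor explanation for eight matching results. Six hours is somewhat early, but an effective CpG-C stimulus should have begun to raise transcripts as sensitive as IFIT1 and MX1. Endotoxin is unlikely given the certificate, and it would tend to raise those genes too. The correct mass argues against a gross synthesis error, although it does not establish activity.

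If I returned the batch and it later worked perfectly in PBMCs, the likeliest reason would be the test medium. These cultures contain roughly a quarter plasma, all the red cells and granulocytes, and enough citrate to keep free calcium low even after dilution in RPMI. A phosphorothioate oligonucleotide binds plasma proteins and other cells, and must be taken up into the right endosomes of rare plasmacytoid dendritic cells to induce interferon. Both the available dose and that uptake could suffer here, especially at a concentration probably recommended for isolated cells.

R848 does not control for this, because it is a small molecule that enters cells without the same uptake machinery. Nor do the inflammatory transcripts prove that the CpG-C reached the interferon-producing cells, since they could come from B cells or from monocytes responding indirectly. The mismatch therefore seems a real possibility, and a good batch could plausibly give exactly this pattern, although results differ between labs on whether CpG-C fails to induce interferon in whole blood. My experiments will use washed cells in medium with normal calcium, where these obstacles are largely absent.

I conclude that this test has not determined whether the batch is fit. I will hold it and run one acceptance test in PBMCs from three donors under my intended culture conditions, measuring secreted interferon alpha overnight alongside a known active CpG-C lot. I am confident that rejection now would be unjustified, and I think the batch is more likely than not to pass.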